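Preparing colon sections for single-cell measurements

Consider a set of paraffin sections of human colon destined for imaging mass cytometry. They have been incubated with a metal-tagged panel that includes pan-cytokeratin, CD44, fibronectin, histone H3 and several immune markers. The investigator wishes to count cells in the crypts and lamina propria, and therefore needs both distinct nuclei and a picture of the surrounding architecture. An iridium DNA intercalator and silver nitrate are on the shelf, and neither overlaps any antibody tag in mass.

Use the iridium and omit the silver. When silver nitrate follows the intercalator, the stains can deposit together as flakes, even after only five minutes at 10 µM. The deposits contribute false signal to both channels and may be counted as nuclei. Silver can still produce a convincing outline on an affected section, and removing its channel does nothing to repair the iridium image.

Finish the sections and construct the outline as follows.

1. Remove unbound antibody with two washes in Tris-buffered saline (TBS).
2. Incubate with the intercalator for ten minutes.
3. Give one five-minute TBS wash.
4. Remove salts with a brief dip in doubly distilled water.
5. Leave the slides to dry overnight at room temperature, then acquire the images.
6. Select well-stained cytoplasmic, membrane and matrix channels that jointly cover the tissue. Here the candidates are pan-cytokeratin, CD44 and fibronectin.
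7. Transform each by (intensity − low)/(high − low), where low is that channel's 0.5th percentile and high is its 99.5th.
8. Set negative values to zero and values above one to one, then average the channels.
9. Supply this average and the nuclear image to the segmentation program.

Verify any pairing of counterstains by inspecting overlays for shared flakes and computing Pearson correlations of per-cell mean intensities. Iridium should agree with histone H3. Mixed deposits make silver and iridium correlate positively, so locate the source of any surprising correlation in the images before giving it a biological meaning.

The incompatibility rests on practical observation, and its extent, mechanism and dependence on concentration remain unsettled. Chloride from TBS may play a part, but neither removing it nor diluting the silver is a proven remedy. Where silver is indispensable, prepare spare sections with iridium only, silver only and both. Wash with water before silver and begin near 10 µM. Proceed only if the doubly stained tissue has no flakes and retains its nuclear pattern.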